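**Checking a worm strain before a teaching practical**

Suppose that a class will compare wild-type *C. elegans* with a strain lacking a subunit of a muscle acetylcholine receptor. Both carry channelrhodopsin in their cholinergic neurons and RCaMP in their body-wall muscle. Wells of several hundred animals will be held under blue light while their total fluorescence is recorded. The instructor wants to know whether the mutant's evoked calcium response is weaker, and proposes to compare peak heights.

A pooled calcium peak can stay normal despite a severe defect in vesicle loading or priming, which may appear instead as an earlier decline under sustained stimulation. Judging release in such mutants therefore calls for two minutes of light and traces scaled to their own peaks.

This strain, however, has a receptor defect, and acetylcholine-receptor defects weaken the calcium response itself. Peak height measures exactly what the instructor is asking about. Subtract the baseline and the blue-light offset, and compare mutant and wild-type peaks across replicate wells as proposed.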